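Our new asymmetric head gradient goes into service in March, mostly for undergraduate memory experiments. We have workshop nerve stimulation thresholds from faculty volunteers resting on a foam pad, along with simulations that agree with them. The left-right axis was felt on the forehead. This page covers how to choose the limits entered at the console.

Most people would subtract 20% everywhere, but the left-right threshold can fall about twice that far despite matching simulations.

1. Measure left-right in the scanner first, because the other axes cannot vouch for it. Increase amplitude to first sensation at several rise times.
2. Confirm the deepest working position on localizers, because each centimeter footward can add around 20 mT/m.
3. Recruit 20–30 people of participant age, because older volunteers raise this threshold especially.
4. Repeat 2 and 4 cm outward to check our sensitivity, because these magnitudes reflect just one coil.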